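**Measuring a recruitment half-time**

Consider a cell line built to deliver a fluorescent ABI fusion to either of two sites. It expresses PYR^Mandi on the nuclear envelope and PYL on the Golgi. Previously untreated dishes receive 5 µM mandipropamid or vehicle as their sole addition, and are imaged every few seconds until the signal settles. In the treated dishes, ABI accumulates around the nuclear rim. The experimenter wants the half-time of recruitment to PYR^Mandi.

With related receptors in one cell, selectivity depends on which ligand is added. Micromolar ABA-AM weakly activates PYR^Mandi as well as PYL, and experiments using it generally need a lower dose. These dishes receive only mandipropamid, which does not detectably activate PYL. The accumulation can therefore be assigned to PYR^Mandi, and the standard analysis applies at the dose already used.

Draw an envelope mask from the receptor channel. In each frame, subtract background and divide the mean ABI intensity within the mask by the whole-cell mean to compensate for bleaching. Set time zero at ligand addition, and confirm that vehicle traces stay flat.

For a simple rise to a plateau, fit F(t) = F0 + A(1 − exp(−kt)), where F0 is the baseline, A is the increase and k is the apparent rate constant. The half-time is ln(2)/k. If there is a clear lag, read off the time at half the total rise instead. Summarize across independent experiments and state the dose, since the result reflects ligand entry and diffusion as well as binding.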